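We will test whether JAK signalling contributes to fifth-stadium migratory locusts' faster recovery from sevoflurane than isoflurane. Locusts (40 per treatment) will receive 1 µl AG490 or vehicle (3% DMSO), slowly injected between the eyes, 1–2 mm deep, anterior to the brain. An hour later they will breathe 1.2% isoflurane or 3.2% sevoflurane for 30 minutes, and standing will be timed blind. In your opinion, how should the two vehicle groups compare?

What does time to standing actually respond to? I see two parts: anaesthetic must leave the nervous tissue through the tracheae and spiracles, and the circuits for righting and posture must resume working. Sevoflurane is less soluble in tissue than isoflurane and generally clears faster. Its higher concentration here largely reflects its lower potency, so I wouldn't read 3.2% against 1.2% as a correspondingly deeper anaesthetic. The faster recovery is also the starting observation, so my question is whether vehicle injection would hide it.

A needle near the brain could cause injury, haemolymph loss or a stress response, any of which might alter standing time. But both vehicle groups get the same puncture, and a shared delay would leave the gap intact. To erase it, the injury would have to slow sevoflurane recovery selectively, or disable the animals so badly that clearance no longer set the timing. A slow injection anterior to the brain, followed by an hour's rest, makes that unlikely. Much of the machinery for ventilation and leg control also lies in the thoracic ganglia, well away from the needle.

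Could the solvent itself sedate them? One microlitre of 3% DMSO contains only 0.03 µl of DMSO. Dispersed in roughly 100 to 200 µl of haemolymph, that is about 0.02 to 0.03%. The local concentration will briefly be higher, but I wouldn't expect a meaningful effect by the time recovery is measured. And if JAK signalling played no part at all, the vehicle groups would still differ, with the AG490 groups simply showing a similar gap.

I therefore expect vehicle-injected locusts to stand sooner after sevoflurane than after isoflurane, much as uninjected ones do, perhaps with slightly shifted times or more scatter. That gap is the right baseline for judging whether AG490 narrows the difference.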